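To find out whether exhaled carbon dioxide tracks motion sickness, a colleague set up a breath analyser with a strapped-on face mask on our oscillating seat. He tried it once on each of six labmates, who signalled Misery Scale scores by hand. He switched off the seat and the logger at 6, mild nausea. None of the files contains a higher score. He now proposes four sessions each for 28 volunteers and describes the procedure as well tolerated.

The files cannot support that description, because logging ended just when trouble becomes likely. People can go from mild nausea to retching or vomiting in under half a minute, even when their scores had seemed settled. Over repeated sessions, a sensible working assumption is that a quarter will, which means about seven of his 28. Even if all six labmates recovered uneventfully, the 3/n rule leaves room for a risk of roughly a half.

Vomiting into a mask risks aspiration, so he needs to finish before nausea starts. He should stop the seat and remove the mask at the first score of 4 or more, use a quick-release fitting, and have volunteers signal changes at once. A flat trace never justifies carrying on. He can still relate carbon dioxide to the early scores.

The one-in-four figure is loosely established, and a cutoff of 4 is an untested safeguard, so consent must still mention vomiting. He should run a new pilot with symptoms logged through recovery, count episodes for each person and each session, and stop earlier still if any occur.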